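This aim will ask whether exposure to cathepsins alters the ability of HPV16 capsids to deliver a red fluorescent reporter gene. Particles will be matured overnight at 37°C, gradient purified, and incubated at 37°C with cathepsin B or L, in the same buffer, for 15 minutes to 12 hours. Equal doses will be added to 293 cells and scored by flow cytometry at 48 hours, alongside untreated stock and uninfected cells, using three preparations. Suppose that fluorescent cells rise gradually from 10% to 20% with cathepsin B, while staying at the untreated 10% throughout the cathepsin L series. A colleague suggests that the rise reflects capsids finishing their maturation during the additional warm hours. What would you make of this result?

The result indicates that cathepsin B treatment roughly doubles reporter delivery, while cathepsin L has no detectable effect. Continued maturation does not explain it. The cathepsin L samples spend the same hours at 37°C in the same buffer, so any gain from warmth alone should appear in them too, yet they stay at 10%. To rescue the colleague's explanation, cathepsin L would have to damage particles at just the rate needed to cancel that gain at every time point, which is implausible. The particles have also already matured overnight. If the gradual rise holds across all three preparations, it is reasonable to report a time-dependent enhancement by cathepsin B.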